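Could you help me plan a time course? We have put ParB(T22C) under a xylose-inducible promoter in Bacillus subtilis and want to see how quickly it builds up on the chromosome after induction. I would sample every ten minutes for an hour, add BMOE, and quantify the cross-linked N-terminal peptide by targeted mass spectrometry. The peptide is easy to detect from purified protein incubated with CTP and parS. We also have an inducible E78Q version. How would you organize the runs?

I would change the readout before booking the instrument. That peptide counts closed gates, just as a dimer band does. With normal hydrolysis, much of the ParB at parS apparently sits open, so your curve could stay near background while the chromosome fills. Better sensitivity would still only measure closure. E78Q should give a rising curve, but it closes largely without parS, so the rise could simply follow protein synthesis.

1. Induce hydrolysis-proficient ParB in your strain and in a matched strain lacking parS, and fix samples with formaldehyde at each time.
2. Perform ChIP with anti-ParB serum. Use qPCR to find recovery relative to input at each parS site, its flanks and a distant locus.
3. Subtract the matched control at each time, and plot the remainder.
4. For totals at selected times, use ChIP-seq with a spike-in and integrate the background-subtracted signal over entire enriched regions, since their width may change. Call this relative occupancy.
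5. Confirm the timing by imaging the fraction of fluorescent ParB in foci.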